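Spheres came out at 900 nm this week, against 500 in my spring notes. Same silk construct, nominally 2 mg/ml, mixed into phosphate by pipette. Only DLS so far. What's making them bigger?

My best bet is the protein stock, either more concentrated than labelled or partly aggregated in storage. Spin a fresh aliquot at 15,000 g for 10 minutes and remeasure A280.

Next come mixing and phosphate, since slower mixing gives larger spheres and phosphate strength shifts size. Remake the buffer to your spring recipe and inject quickly, matching the original volumes and temperature.

They could also be 500 nm spheres clumping, which is quickest to check. Dilute in water, sonicate briefly and repeat DLS. A drop in size and polydispersity points to clumps, and SEM would settle it.

If they really are larger, check whether the purification changed, since acid extraction without guanidine can give bigger spheres, possibly through altered folding. Compare your current stock side by side with a portion precipitated with 20% ammonium sulfate, freshly dissolved in 6 M guanidinium thiocyanate and dialysed against 10 mM Tris, pH 7.5. Should both stay large, drop to 0.5 to 1 mg/ml.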